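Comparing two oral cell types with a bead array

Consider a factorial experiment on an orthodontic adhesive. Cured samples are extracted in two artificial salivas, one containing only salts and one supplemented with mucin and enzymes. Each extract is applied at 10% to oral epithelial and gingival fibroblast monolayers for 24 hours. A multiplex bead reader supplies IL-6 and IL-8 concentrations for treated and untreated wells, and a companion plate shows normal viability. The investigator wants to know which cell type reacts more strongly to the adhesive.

Secreted cytokines reflect everything the cells received, including the extraction fluid, whichever instrument measures them. Salt-only saliva at 5–20% can drive epithelial IL-8 upward with dose, to around 15 times baseline, with viability intact. Supplemented, or complete, saliva can raise IL-8 in both cell types while lowering IL-6 in epithelium and raising it in fibroblasts. Comparison with untreated wells can therefore produce a convincing cell-type difference from an inactive adhesive.

Select the recipe, percentage and model together, as follows.

1. Define a tolerance for each analyte from control variability before collecting pilot data.
2. Expose each cell type to each adhesive-free recipe at 1, 2.5, 5, 10 and 20%, alongside medium alone. Use the intended medium and exposure time. This step matters most, since one combination cannot vouch for another.
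3. Read supernatants neat, 1:5 and 1:25, and choose dilutions that keep each condition on its standard curve.
4. Calculate vehicle effect = blank / medium control. Select the highest percentage within tolerance for all analytes in both cell types.
5. If nothing qualifies, extract in culture medium or change models. Where it suits the question, prefer full-thickness tissue with complete saliva, which is more physiological and generally lacks a consistent IL-8 rise. Titrate 20–100% apically against buffer, including air-exposed tissues because wetting itself alters responses. IL-6 may still fall, and undiluted complete saliva may nearly double 8-isoprostane.
6. Analyze any extract strengthened to offset dilution, since recovery can depend on loading and recipe.
7. Keep total saliva constant across adhesive doses. Calculate product effect = extract / matched blank, and report it with absolute concentrations and vehicle effects.
8. Verify a clear response to a known inflammatory stimulus in the selected vehicle, then repeat with other donors.

The evidence behind these patterns is narrow, so local blanks should decide. A quiet tissue blank does not demonstrate sensitivity to products, and adjusting calcium or osmolality remains an unproven remedy.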